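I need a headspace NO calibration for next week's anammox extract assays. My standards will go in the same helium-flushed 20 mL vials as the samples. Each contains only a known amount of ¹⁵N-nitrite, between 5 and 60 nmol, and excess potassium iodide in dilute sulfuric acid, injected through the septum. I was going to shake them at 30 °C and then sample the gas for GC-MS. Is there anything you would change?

Go ahead and shake them. The reason for caution in this work is that active anammox extracts have shown lower nitrite reduction when shaken, an effect that is thinly documented and still unexplained. Your standards contain no extract. Acidified iodide converts nitrite to NO chemically, one mole for one mole, so there is no enzyme activity to lose. Mixing brings the reagents together and speeds equilibration with the headspace.

Degas the solutions and check the seals, because oxygen consumes NO. Match the liquid volume to that of your assays, and include a reagent blank without nitrite. Shake replicate vials of a middle standard for increasing times until the signal levels off, then use that time for the whole series. Inject a fixed gas volume and plot blank-corrected peak area against nanomoles of nitrite added.

Next week's reactions will contain working enzyme, so let those stand during incubation. Follow their nitrite consumption too, since extract can reduce NO further and the NO reading alone would understate turnover.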